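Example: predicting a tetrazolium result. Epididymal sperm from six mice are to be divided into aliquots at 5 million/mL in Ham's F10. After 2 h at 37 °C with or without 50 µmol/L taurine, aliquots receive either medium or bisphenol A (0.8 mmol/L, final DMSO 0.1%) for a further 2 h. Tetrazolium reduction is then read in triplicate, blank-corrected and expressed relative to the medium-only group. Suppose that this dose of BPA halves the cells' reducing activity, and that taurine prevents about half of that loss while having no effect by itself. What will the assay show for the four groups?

Your reference aliquots share their source, cell density and four hours of incubation with the treated ones, so differences between mice and the ordinary decline of sperm in culture should largely divide out. What matters is anything else that is present on only one side of the comparison.

The clearest mismatch is DMSO, which the BPA groups receive and the medium-only group doesn't. Any solvent effect would be credited to BPA. However, 0.1% is only about 14 mmol/L, a level that sperm generally tolerate well for two hours. It would have to change reducing activity by tens of percent to alter the pattern, and a few percent at most is a reasonable rough expectation. Both BPA groups also contain the same amount, so it is matched in the test of taurine's protection. A vehicle aliquot would tidy up the attribution without changing the prediction.

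You might also ask whether the blank really cancels if the additives react with the tetrazolium. Some antioxidants, such as ascorbate and thiols, reduce it directly and can mimic a rescue. Taurine's sulfur is already fully oxidised, so it has no comparable reducing power, least of all at 50 µmol/L. BPA is also a poor direct reductant under these conditions. Any background from Ham's F10 is shared by all groups and is removed by a medium-plus-reagent blank before you take the ratio.

You should therefore see about 100% for medium alone, 100% for taurine alone, 50% for BPA alone and 75% for taurine followed by BPA. The last figure comes from preventing half of a 50-point loss. Read these as partial preservation of reducing activity, since the assay doesn't distinguish fewer living sperm from less activity in each.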